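Neanderthal segments in human genomes are longer where chromosomes seldom recombine. They are probably easier to detect there, so maps can show extra ancestry in those regions, and a geneticist may infer that selection favoured it.

Gene-silencing hairpins are ranked by how much they dim a fluorescent reporter carrying their target. Long target inserts can leave more light, possibly through altered folding or continued translation, and good hairpins seem poor. In each case, an irrelevant property shifts the reading and is taken for biology.

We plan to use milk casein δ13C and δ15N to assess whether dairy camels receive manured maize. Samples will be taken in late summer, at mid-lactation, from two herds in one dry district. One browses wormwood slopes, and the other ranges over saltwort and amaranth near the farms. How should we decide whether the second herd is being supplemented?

The herds have unequal exposure to something that may raise the reading by itself. Wild C4 intake is our segment length or insert length, and casein δ15N is our readout. An unsupplemented herd could therefore appear to be eating manured maize. A reporter can be rebuilt shorter, but we cannot reassign pasture, so we must calculate its contribution.

Wild C4 herbs can be about 2.3‰ higher in δ15N than coexisting C3 herbs in semi-arid northern China, and 1–5‰ by species. Results elsewhere are mixed, and the effect on camel milk is a suspicion to test.

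1. Sample both plant types together on unmanured parts of each range, and find the diet-weighted offset.
2. Estimate each herd's C4 share from δ13C, adjusting for forage nitrogen content.
3. Subtract the offset times the difference in shares from the herds' δ15N gap, with uncertainties.
4. If a clear excess remains, analyse the maize and compare the ranges' baselines before attributing it to manure.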